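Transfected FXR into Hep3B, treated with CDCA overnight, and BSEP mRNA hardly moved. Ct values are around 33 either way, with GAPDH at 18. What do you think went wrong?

My best bet is that BSEP is barely inducible in your Hep3B. Hepatoma lines often express it poorly, and a Ct of 33 is near the floor, while GAPDH at 18 suggests the cDNA is fine. Run SHP, OSTβ and FXR on the same samples, with no-RT controls because genomic DNA and plasmid can both amplify.

- If SHP or OSTβ rises, FXR signalling works and the problem is specific to BSEP. Check your isoform, since FXRα2 induces it much better than α1, and cotransfect RXRα. Test exon-spanning BSEP primers on liver cDNA and inspect the melt curve, as 33 could be background.

- If neither rises and FXR is low, suspect transfection. Check with GFP and a western, and optimise towards at least 30 to 40% positive cells.

- If FXR protein is present but nothing responds, suspect the treatment. CDCA is weak and usually needs 50 to 100 µM, so compare it with 1 µM GW4064.

Next time, transfect FXRα2 plus RXRα, wait 24 hours, then treat for 24 hours in stripped serum, including empty vector and vehicle controls. If BSEP stays flat, try Huh7, or differentiated HepaRG or primary hepatocytes for dependable endogenous expression. If you only need a readout of FXR activity, SHP or a BSEP promoter reporter will do.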